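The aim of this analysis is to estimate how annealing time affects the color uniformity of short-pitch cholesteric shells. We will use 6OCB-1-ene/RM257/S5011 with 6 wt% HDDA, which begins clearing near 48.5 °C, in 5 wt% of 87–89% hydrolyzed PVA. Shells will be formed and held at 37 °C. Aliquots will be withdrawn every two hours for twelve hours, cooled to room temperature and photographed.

These images arise from selective reflection by the cholesteric helix, so uniformity reports how well it has aligned. Cooling destroys such shells in this PVA when they are returning from the isotropic phase, and experiments with that step need at least 98% hydrolysis. Our shells never exceed 37 °C and remain cholesteric from production onward, a condition in which the usual grade works. We will therefore keep the 87–89% PVA, calculate the spread of hue within each shell, and plot each aliquot's mean spread against annealing time.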